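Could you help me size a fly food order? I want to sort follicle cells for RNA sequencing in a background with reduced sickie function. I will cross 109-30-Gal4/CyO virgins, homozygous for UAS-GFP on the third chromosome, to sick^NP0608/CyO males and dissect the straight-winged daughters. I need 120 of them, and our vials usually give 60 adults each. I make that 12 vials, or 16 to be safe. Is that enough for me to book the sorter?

Hold off on booking, because this cross should give essentially no straight-winged daughters. The 109-30-Gal4 insertion lies in *sickie* (*sick*) and fails to complement the lethal allele sick^NP0608. Your 12 vials assume that a third of adults will carry both chromosomes, but those animals have two impaired copies of the same gene. Ordering more food will not recover them.

Here is the plan I would follow.

1. Record the driver as a *sick* mutant chromosome. Its location is supported by mapping, failed complementation and expression matching an independent Gal4 insertion in the gene. If you doubt your stock's identity, use splinkerette PCR: digest genomic DNA with BstYI, ligate adaptors, run two nested PCR rounds and sequence the flank.

2. Run only a small pilot of your cross. The lethality was reported without counts or a lethal stage, so rare survivors are possible. With full viability, the chance of no straight wings among n adults is (2/3)^n. Finding none puts their frequency below about 3/n with 95% confidence.

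3. Recalculate before scaling up. With viability v relative to curly siblings, the straight-winged fraction is f = v/(2 + v). Collecting N females at A adults per vial takes 2N/(Af) vials. If 150 pilot adults were all curly, even the optimistic limit of f = 0.02 would require 200 vials, and those might yield nothing.

4. Get your cells by knockdown instead. Cross your driver and GFP stock to UAS-*sick* RNAi, including temperature-sensitive Gal80. Raise the flies at 18°C and shift adults to 29°C.

5. Give the controls the same driver, Gal80 and temperature shift, with a control RNAi. Driver carriers already have one impaired *sick* copy, which could affect their transcriptome.

Pilot the RNAi cross, then base the food order and sorter date on its yield.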